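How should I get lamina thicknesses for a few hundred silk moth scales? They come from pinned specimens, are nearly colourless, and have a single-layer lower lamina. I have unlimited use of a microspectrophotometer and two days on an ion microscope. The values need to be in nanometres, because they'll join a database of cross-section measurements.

With so many scales, you'll want to infer most thicknesses from spectra, which means putting model-derived numbers beside directly measured ones. Whenever two methods share a table, any constant bias between them can pass for a difference between specimens. Your moths could look thicker than their sectioned relatives purely because of how you measured them.

There is a particular reason to suspect that direction. In nymphalid butterflies, peaks and troughs can fall 40–80 nm redward of those calculated from sections at an index of 1.56, so spectral fits come out 20–25 nm too thick. Tilt and coating don't explain this, and the cause is unknown. Findings differ between labs, and moths may behave differently again.

Spend your two days finding out. Record underside spectra from scales spanning your range, then section those scales and measure them edge-on, with at least twelve measurements across three scales per type. Fit a thickness offset using some of the pairs. If it holds, it should bring the remaining pairs into agreement too. Then apply your own figure, even if it's zero, to the rest of the collection.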